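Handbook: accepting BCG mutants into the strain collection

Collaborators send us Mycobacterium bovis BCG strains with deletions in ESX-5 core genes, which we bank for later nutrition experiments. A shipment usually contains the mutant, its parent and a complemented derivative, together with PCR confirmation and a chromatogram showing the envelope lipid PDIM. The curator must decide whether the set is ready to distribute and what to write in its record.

1. Compare ampicillin sensitivity in the exact parent, mutant and complemented derivative, even when PDIM is normal. A leaky outer membrane makes these normally essential genes dispensable, so mutant isolation favors envelope defects. PDIM loss is only one kind.
2. Dilute OD600 1.0 cultures tenfold into 0.5% agar at 37°C and pour 10 ml per 7H10 plate, so that lawns are comparable.
3. Apply a disc holding 200 µg ampicillin and 25 µg clavulanic acid, which blocks the native beta-lactamase. These are M. marinum doses, and use in BCG is an extrapolation, so verify that they separate the parent from a PDIM-deficient control.
4. Once lawns are continuous, calculate inhibition areas as π × (diameter/2)². No cutoff exists, so use at least triplicates to judge scatter.
5. Record a probable background defect if both derivatives are hypersensitive and the complement has regained PE_PGRS secretion, since restoring the gene should cure its own effects. Sensitivity confined to the mutant implicates the gene.
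6. Pass sets that match their parent, but reconfirm inactivation, because viability is then unexpected.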